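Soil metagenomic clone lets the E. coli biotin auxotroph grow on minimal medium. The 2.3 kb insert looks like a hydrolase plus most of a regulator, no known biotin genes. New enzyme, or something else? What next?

I'd bet on a BioH-like esterase if your auxotroph is a bioH mutant, since many unrelated hydrolases can demethylate pimeloyl-ACP methyl ester. With another lesion, suspect a host suppressor or biotin carryover first.

- Retransform a fresh auxotroph alongside empty vector, using washed cells and restreaking twice. Avidin in the medium removes trace biotin.
- Subclone the hydrolase alone, and separately mutate its predicted catalytic residue in the original clone. If rescue survives that, test the regulator fragment and any small ORFs.
- Try bioH, bioC, bioF, bioA, bioD and bioB deletions. Rescue of bioH alone supports the esterase, while rescue of all suggests scavenging.

Then test low-copy rescue and assay the purified protein. Multicopy rescue can reflect promiscuity, so it doesn't establish a native role in biotin synthesis.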